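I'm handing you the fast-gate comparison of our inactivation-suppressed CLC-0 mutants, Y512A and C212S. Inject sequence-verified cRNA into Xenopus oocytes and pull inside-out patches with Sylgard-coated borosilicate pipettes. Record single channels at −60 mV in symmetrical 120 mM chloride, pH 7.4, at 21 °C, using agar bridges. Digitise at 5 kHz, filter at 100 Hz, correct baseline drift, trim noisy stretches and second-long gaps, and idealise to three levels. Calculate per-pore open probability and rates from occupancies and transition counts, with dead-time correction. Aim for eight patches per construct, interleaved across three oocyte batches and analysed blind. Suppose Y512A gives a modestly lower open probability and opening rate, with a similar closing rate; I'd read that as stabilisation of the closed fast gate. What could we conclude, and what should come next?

A lower opening rate with an unchanged closing rate would fit a more stable closed fast gate, provided that the closures counted really belong to that gate. CLC-0 has two independently gating pores and a common slow gate that shuts both, so zero current can arise in two ways.

The recording conditions raise little concern. Agar bridges keep silver away from the patch, cured Sylgard is unlikely to affect gating, and chloride, pH and temperature are matched. Filtering at 100 Hz hides events shorter than roughly two milliseconds, but fast-gate dwells at this voltage are generally longer, and dead-time correction is included. Baseline correction is also reasonably safe with three distinct levels.

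Trimming is more consequential. Removing second-long gaps effectively assigns every shorter closure to the fast gate. Yet inactivation can be suppressed either by slowing entry or by speeding recovery. If Y512A still undergoes common-gate closures lasting tens or hundreds of milliseconds, they will survive trimming and be scored as both fast gates being shut. They would add considerable closed time but few openings, lowering the calculated open probability and opening rate while barely affecting the closing rate. That is exactly the supposed result, and occupancies and transition counts reduced to averages would not reveal its origin. A real effect remains plausible because Y512 helps coordinate chloride in the pore, but that does not distinguish the explanations.

The result would therefore show extra closed time in Y512A, with a substantial risk that attributing it to the fast gate is wrong. The ambiguity is fairly certain, although the true cause remains open. The next step should be to test the existing records for independent gating, comparing the three occupancies with binomial predictions and checking that zero-current dwells form one exponential at twice the opening rate estimated from the middle level. Fast-gate stabilisation becomes a reasonable reading only if the difference persists after any excess closed component is accounted for.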